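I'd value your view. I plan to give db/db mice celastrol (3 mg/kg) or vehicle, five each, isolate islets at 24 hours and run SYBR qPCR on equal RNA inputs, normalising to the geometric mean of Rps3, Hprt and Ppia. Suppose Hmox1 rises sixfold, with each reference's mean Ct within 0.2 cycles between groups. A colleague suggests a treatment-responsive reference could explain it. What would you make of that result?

The colleague's concern is reasonable in principle, because celastrol provokes broad stress responses and could alter a housekeeping transcript. However, a sixfold change corresponds to about 2.6 cycles at near-ideal efficiency. To create it artificially, the geometric mean of the references would have to fall sixfold. If only one of the three responded, it would have to fall about 216-fold, or nearly eight cycles.

Here each reference differs by no more than 0.2 cycles at equal RNA input. Even if all three shifted in the same direction, the bias would be only about 15%, leaving an induction of roughly five- to sevenfold. A shared fall could be hidden by an opposing difference in loading or reverse transcription, but that would require three genes from different pathways to drop together and be almost exactly compensated, which is implausible.

The result should be read as a real, approximately sixfold rise in Hmox1 mRNA in islets from celastrol-treated mice, consistent with the compound's known activation of Nrf2 and heat-shock signalling. A responsive reference cannot reasonably explain it. Reporting the raw reference Cts alongside the Hmox1 shift of about 2.6 cycles should settle the objection.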